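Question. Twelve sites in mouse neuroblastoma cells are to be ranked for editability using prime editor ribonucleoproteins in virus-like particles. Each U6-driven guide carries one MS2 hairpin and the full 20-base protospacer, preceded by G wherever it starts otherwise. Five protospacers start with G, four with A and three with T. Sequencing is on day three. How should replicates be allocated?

Model answer. A construction rule alters some members of this comparison and leaves others alone. If the alteration impairs a reagent that is in short, temporary supply, it creates a bias that every replicate repeats.

Seven guides acquire an overhanging G, which probably weakens their loading into the editor. Their sites could rank low, with convincingly small error bars, because of guide design.

Settle the spacers before allocating wells. With particle delivery, the added G costs roughly three- to fivefold at some targets, and the loss varies too much to correct afterwards. Rebuild those seven as native 20-mers, even where they start with T, and ideally also with G substituted at position one. Prepare them in parallel, keeping the extended versions as comparators. Then spend the replicates, say three per dose, on matched particle titrations, and rank the sites by their best 20-nucleotide spacer below saturation.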